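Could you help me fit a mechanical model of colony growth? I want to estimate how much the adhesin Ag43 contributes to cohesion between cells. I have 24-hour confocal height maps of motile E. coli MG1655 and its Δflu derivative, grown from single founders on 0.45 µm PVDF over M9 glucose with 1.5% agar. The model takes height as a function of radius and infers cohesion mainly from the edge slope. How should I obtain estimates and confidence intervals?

The fit needs suitable colonies first. Your cells can use their flagella on the filter, since firm agar underneath does not hold them still. Averaging an irregular colony in rings smears its edge into a gentler slope, which your model could mistake for altered cohesion. Confidence intervals would not expose that bias.

1. Inspect the current maps sector by sector, and treat any fits to them as provisional.
2. Rebuild the comparison as ΔfliC versus ΔfliC Δflu. This is the essential change, because a parent without flagellin forms consistent, axially symmetric colonies. Keep flu in the control and all other adhesin and matrix genes in both.
3. Image the old and new parents at 24 hours. The improvement rests on limited visual evidence, so verify roundness and agreement among sectors and replicates. Check the double mutant too.
4. Collect age-matched colonies on plates of equal agar volume, and extract radial profiles from their outer surfaces.
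5. Fit each colony, then bootstrap over independent cultures for intervals.

Report the result as the contribution of Ag43 in the absence of flagella, which can themselves be structural material.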